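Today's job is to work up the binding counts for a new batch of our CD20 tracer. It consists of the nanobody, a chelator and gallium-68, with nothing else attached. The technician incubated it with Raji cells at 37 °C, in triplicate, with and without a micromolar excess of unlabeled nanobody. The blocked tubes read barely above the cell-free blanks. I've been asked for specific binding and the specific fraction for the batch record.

Is there any reason to distrust total minus blocked here? I would worry if the tracer carried a cell-penetrating peptide such as penetratin. Those conjugates can stick substantially to receptor-negative cells, and excess plain nanobody can remove part of that sticking. The blockable signal then isn't even a safe minimum, and I would have to measure the drop on negative cells and deduct it.

This tracer is only nanobody, chelator and metal. There is no peptide to create that background, and blocking almost down to the blanks is how I expect an ordinary nanobody to behave. The standard calculation applies, and the tubes I have are enough.

I'll correct the counts for decay, express them as percent of added activity for the same cell number, and subtract the blocked mean from the total mean. The two standard errors combine in quadrature. Dividing the difference by total binding gives the specific fraction. Both values go into the batch record with the concentrations, incubation time and temperature.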